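Dear colleague,

A tag brings its own bulk and charge to every encounter that its carrier has. The worm protein LIN-28 loses a little activity when made fluorescent, though its level stays normal. Mutations that raise its production can then leave development undisturbed, so important control elements in its gene appear unnecessary.

Similarly, a peptide bearing a FLAG tag can be cyclised by one enzyme yet left open by another, possibly because FLAG is densely charged. With the more neutral HA tag, the second enzyme works. In both cases, something added merely for detection helps determine the answer.

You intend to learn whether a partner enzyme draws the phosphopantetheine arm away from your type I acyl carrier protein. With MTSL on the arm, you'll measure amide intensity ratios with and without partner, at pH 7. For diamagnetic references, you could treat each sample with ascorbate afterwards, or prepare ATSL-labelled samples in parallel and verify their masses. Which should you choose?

The second route changes the cargo on a mobile part, and different cargo can favour different contacts. Exchanging MTSL for its acetylated analogue resembles exchanging HA for FLAG, and a correct mass offers the same limited comfort as a normal LIN-28 level.

Those tags impair function, whereas ATSL seems to add a contact. It can restrict the arm and create two long-lived states, probably docked ones, splitting the peaks most affected by the radical. That is known from just one protein. Still, measuring one component would raise a ratio about twofold, and if the partner changed the splitting, you might mistake that for arm movement.

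Choose ascorbate. You can't omit the label as a worm geneticist can, but you can limit the difference to one hydrogen atom. Complete every paramagnetic measurement, then add a fivefold excess from a 200 mM stock directly to each tube. Allow two hours at 25 °C, recheck the pH, and make sure that the bleached peaks have finished returning. Repeat the measurements, compare with holo spectra under matching conditions, and reject any reference with doubled peaks.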